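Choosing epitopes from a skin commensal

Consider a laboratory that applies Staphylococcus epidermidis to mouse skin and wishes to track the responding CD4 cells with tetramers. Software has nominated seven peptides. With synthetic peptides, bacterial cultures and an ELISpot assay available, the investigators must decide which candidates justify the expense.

Prime mice with each peptide in adjuvant, then recall their CD4 cells with whole killed bacteria and, separately, with peptide. Priming expands rare cells, and bacterial recall tests natural processing. Advance a candidate only when both IFN-γ responses, minus no-antigen background, exceed those of adjuvant-only mice. Immunizing with bacteria instead can conceal useful epitopes, probably by spreading the response too thinly. Because evidence for this approach is narrow, and cultured bacteria may differ from those on skin, confirm each tetramer by comparing colonized and sham-treated animals.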